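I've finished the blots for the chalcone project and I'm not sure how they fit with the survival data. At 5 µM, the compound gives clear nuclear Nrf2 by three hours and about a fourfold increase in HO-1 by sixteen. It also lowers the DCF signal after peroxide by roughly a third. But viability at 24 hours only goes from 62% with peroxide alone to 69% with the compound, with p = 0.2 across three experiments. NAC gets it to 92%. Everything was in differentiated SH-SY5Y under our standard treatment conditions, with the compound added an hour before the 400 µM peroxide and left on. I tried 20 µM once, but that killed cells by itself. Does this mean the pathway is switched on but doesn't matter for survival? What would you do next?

No, your medium or timing may be hiding protection. If your standard is low-serum DMEM, check that first. The Nrf2 activator carnosic acid can look inactive there yet protect in Neurobasal with B27, even without pretreatment, though your chalcone may differ. Peroxide also does much of its damage within an hour or two, probably before your HO-1 rises. NAC can intercept peroxide directly and protects in both media, so it validates neither medium nor timing. Your seven-point gain is inconclusive with three experiments, and DCF is too artefact-prone to settle it.

I'd next run one layout, repeated on four or five independent days:

- Compare your medium with serum-free Neurobasal-A plus 0.4% antioxidant-free B27, switching a day before treatment. Titrate peroxide to matched injury first, since 400 µM may hit harder in Neurobasal.
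- Compare one-hour and 16 to 24-hour pretreatments at 1, 2.5 and 5 µM. Include compound-only wells in each medium, since toxicity at 20 µM suggests a narrow window.
- Either remove the compound before peroxide or leave it on, matching medium changes throughout. Chalcones are electrophiles and can initially deplete glutathione, so continued exposure may offset the benefit.
- Keep NAC and add 5 µM carnosic acid for comparison. Analyse with each experiment as a block, testing the compound-by-medium interaction.

If protection appears, especially after washout, check whether Nrf2 knockdown abolishes the effect, which would link your blots to survival.

If nothing protects, measure glutathione and NQO1 at the time of challenge and try overnight sulforaphane at 1 to 2.5 µM. Protection by sulforaphane or carnosic acid alone would suggest your chalcone is too weak or too toxic. If all fail, try 6-hydroxydopamine, against which Nrf2 induction is often protective.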